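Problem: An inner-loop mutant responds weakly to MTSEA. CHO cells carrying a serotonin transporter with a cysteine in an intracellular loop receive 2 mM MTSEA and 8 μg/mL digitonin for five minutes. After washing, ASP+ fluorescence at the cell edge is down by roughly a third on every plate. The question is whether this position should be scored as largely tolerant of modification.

The usual response is to add more MTSEA and accept whatever binding remains as tolerance, but excess reagent does not guarantee access. In poorly permeabilized cells, even this supposedly permeant compound leaves cytoplasmic cysteines unmodified, and those transporters bind normally.

To fix this, vary the detergent as well. Test 1 μM to 5 mM MTSEA at several digitonin levels, from none to above 25 μg/mL. Wash, measure fluoxetine-sensitive fluorescence at the cell edge, and express it relative to wells given that digitonin level alone. If inhibition deepens as digitonin rises, access was limiting.

Work at the lowest level beyond which inhibition stops improving. Check there that detergent alone nearly eliminates accumulation of the transported dye APP+ while leaving substantial ASP+ binding on the membrane. Lost uptake is expected, but you need surviving binding for a readout. A dose borrowed from another cell line may not suit your CHO cells.

Score the position as tolerant only if the effect stays small after both titrations have leveled off.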